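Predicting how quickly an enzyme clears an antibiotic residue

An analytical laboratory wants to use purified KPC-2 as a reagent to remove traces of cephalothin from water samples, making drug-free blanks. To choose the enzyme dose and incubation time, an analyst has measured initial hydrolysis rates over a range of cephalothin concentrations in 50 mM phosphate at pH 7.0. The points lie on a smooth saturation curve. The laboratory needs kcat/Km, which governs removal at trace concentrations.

The right procedure follows from counting the forms the enzyme takes in the cuvette.

1. Free enzyme E binds substrate S and turns it over. At steady state, [ES] = [E][S]/Km and v = kcat[ES], where ES includes all substrate-bound intermediates.

2. A buffer species B can also bind free enzyme and exclude substrate, giving [EB] = [E][B]/Ki. Phosphate does this to KPC-2 with a Ki of around 7 mM.

3. Adding the forms gives [E]total = [E](1 + [B]/Ki + [S]/Km).

4. Substituting, with Vmax = kcat[E]total, gives v = Vmax[S]/(Km(1 + [B]/Ki) + [S]).

5. At any single buffer concentration, this is an ordinary hyperbola with Km,app = Km(1 + [B]/Ki). The analyst's curve therefore cannot separate Km from Ki, however well it fits.

6. Here the predicted multiplier is 1 + 50/7, or about eight. Because kcat is unaffected, kcat/Km is underestimated by that factor. The same competition would inflate an inhibitor's IC50. The actual size depends on conditions, so remeasure instead of dividing by eight.

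7. The multiplier approaches one when [B] is far below Ki. HEPES has an estimated Ki of 300 mM or more, so use 10 mM HEPES, 150 mM NaCl and 0.1 mg/mL BSA at pH 7.0. Hold stray phosphate below 0.5 mM.

8. Separating the constants requires varying [B]. Record replicated curves from 10 to 100 mM buffer at one pH. Salt affects rates independently, so calculate I = ½Σcz² from each ion's concentration and charge, including counterions, and add NaCl until all solutions match.

9. Fit every curve together to the equation in step 4, and compare against mixed inhibition with an extra-sum-of-squares F-test. Under competition, individual fits should show Km increasing and kcat staying level.

Finally, verify the chosen dose in the actual water, whose phosphate and salt content may differ.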